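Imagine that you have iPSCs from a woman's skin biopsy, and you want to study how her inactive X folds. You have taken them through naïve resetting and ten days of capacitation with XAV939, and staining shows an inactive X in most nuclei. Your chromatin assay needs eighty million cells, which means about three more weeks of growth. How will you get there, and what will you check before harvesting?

Your most important decision is the medium, and you should choose E8. Many of you will want XAF, which combines XAV939 with Activin A and FGF2, because it keeps Wnt inhibited. But continuing that inhibition does not hold the chromosome silent. Inactivation decays faster in XAF, a process we call erosion, and XIST can be gone by about fifty days while it persists in E8. We don't know why, since the media differ in many ingredients.

So freeze vials and fix coverslips today, then move the cells into E8 on Geltrex. On those coverslips, and again at harvest, combine H3K27me3 staining with RNA-FISH for XIST and XACT. Where an XIST cloud overlaps an H3K27me3 domain, count an inactive X. Where both have gone and XACT is biallelic, count erosion. Two XACT spots alone should not worry you, because a freshly silenced X sometimes keeps that transcript.

The evidence here is slim, so let your own counts guide you. Harvest promptly, too, because even E8 cultures erode eventually.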